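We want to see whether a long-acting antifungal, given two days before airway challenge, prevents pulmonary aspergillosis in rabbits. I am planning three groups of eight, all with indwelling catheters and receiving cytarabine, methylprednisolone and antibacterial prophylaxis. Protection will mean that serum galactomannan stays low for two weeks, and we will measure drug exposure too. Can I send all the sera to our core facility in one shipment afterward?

Send two early shipments as well. Some rabbits handled this way exceed an index of 3 before challenge and hold that level, so you could mistake them for prophylaxis failures. This hasn't been studied systematically, but it can cost around a third of the response data.

Ship the first sera on arrival, repeating positives during acclimatization. Ship the second after immunosuppressive preparation, and get the answers before assigning prophylaxis. Both are needed because these apparently false positives have not been traced to either the animals or their preparation. Exclude rabbits above 3 and retest lesser positives.

If positivity persists from arrival, examine the supplier and feed and try screened spares, accepting that their benefit is unconfirmed. If it appears later, test drugs and fluids and review feed before preparing spares.

Should a high baseline emerge after challenge, keep the exposure data, omit the galactomannan without attempting baseline subtraction, and report the omission by group. Batch the follow-up sera, but challenge only animals the core has already reported negative.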